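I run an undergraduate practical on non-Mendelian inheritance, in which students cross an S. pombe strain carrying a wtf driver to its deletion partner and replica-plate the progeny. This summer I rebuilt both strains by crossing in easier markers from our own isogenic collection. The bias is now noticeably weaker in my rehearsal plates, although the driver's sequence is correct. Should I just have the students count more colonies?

The rebuilding crosses are what stand out. Even between isogenic stocks, meiosis can let gene conversion copy driver sequence into another wtf gene, creating an antidote that rescues driver-free spores. Counting more colonies cannot remove that effect.

In both rebuilt parents, amplify the driver's closest paralogs, antidote-only ones first, using unique flanking primers. Sequence them end to end and look for driver-derived tracts, particularly in the last exon. Replace any suspect stock with a verified one and compare the crosses. Such events have rarely been traced, so let that comparison decide.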